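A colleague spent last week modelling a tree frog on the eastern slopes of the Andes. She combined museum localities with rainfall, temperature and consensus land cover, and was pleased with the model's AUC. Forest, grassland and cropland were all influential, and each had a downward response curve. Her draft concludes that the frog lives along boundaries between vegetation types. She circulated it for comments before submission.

The boundary conclusion is premature. A consensus score depends both on what covers the ground and on whether the contributing maps gave it the same label. Cloudy, steep terrain is often mapped poorly, and conflicting labels divide the score among classes. A frog collected in such places could produce all three downward curves even in unbroken forest. A good AUC cannot exclude this.

She should build one more raster, C = max(p1, ..., pK), where each p is a land class score. Open water stays out, while land classes she discarded before fitting go back in. She should then view C next to her prediction and plot its distribution at frog localities and at background points. No accepted cutoff exists, so the background is her yardstick.

If the best sites fall where C is low, the draft should say, "Predicted habitat coincides with uncertain land cover, which could represent mixed vegetation, vegetation outside the legend or mapping errors." The frog may still use boundaries, but showing it requires site visits or independent, sharper imagery.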